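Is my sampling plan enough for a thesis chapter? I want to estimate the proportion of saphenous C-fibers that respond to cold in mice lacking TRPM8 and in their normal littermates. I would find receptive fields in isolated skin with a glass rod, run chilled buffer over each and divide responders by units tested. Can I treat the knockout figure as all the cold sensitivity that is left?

No, that figure may be too low. In these knockouts, hunting with a rod can overlook mechanosensitive fibers that fire roughly three times as much as the usual cold responders. They switch on around 32°C and quickly quieten.

Set your bath to 33–35°C and raise the flow. Split filaments until each has C-fiber activity and one to five mechanical fields, and set your gain on those. After using the rod, sweep a 1 cm³ ice cube slowly over the corium, never touching it, while recording the same filament. Ring any spot that fires briskly at once, verify that it is one unit, cool it to about 7°C in a minute and test it mechanically. More than three spikes counts as a response.

Test the strong, adapting units from 34°C and 30°C, balancing the order. Should the strong response vanish from 30°C, recollect any prevalence data from that baseline.

For your chapter, keep rod-found units as the sole basis of the percentage, and report ice-positive filaments per filament tested beside it, with equal baselines and effort in both genotypes.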